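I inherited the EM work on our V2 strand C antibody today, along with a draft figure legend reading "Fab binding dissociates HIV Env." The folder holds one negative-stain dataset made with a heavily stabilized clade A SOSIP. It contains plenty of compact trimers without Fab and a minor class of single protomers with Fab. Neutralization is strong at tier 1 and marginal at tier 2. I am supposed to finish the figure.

I can't defend that legend yet. A Fab that needs occluded-open Env would give these same images, ignoring closed trimers and binding whatever loose protomers were already present.

I'll ask whether losing N156 improves neutralization, and dock a reconstruction of the minor class into both conformations. Better potency, with collisions only in the closed state, would send me to an N156Q trimer that keeps N160 and our stabilizing mutations. Loosening the apex feels backward, but protomers can swing outward without separating, and that could bring bound trimers into view.

I mustn't load our PGT145 column blindly, since certain N156 mutants bind it weakly and give more malformed particles. I'll measure binding, substitute 2G12 if necessary and reactive, run size exclusion, and see intact trimers on a grid first.

My starting mix will be 10 µg trimer plus 36 µg Fab in 100 µL, overnight at 22°C. Dilution, five minutes in 0.08% glutaraldehyde, Tris quenching, concentration and staining follow. I also need grids of the parent with Fab and the mutant by itself. This rests on little evidence, so failure would mean trying another strain.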